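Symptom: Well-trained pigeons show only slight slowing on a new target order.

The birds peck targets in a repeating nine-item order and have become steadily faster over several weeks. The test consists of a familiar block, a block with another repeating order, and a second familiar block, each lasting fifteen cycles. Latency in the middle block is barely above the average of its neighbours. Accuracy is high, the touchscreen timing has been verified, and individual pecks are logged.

Possible cause: The birds may adjust during the new block, pulling its average down, and then need to readjust, pushing the final block up. Both changes narrow the contrast.

Check: Commit to two-cycle windows, then graph median correct latency for all 45 cycles. Look for a spike that fades after each change. Adjustment within two or three cycles is suggested by limited human gaze data, and pigeons may differ.

Remedy: Rescore each bird as follows.

1. Obtain initial cost by subtracting the median of the last 18 training trials from that of the first 18 new-order trials. For second-order sequences, start two trials later. If blocks show warm-up or rest effects, use the matching early training window.
2. Obtain adaptation from the early-to-late drop in the new block, minus the corresponding drop in training.
3. Report recovery on its own, and leave the first three return cycles out of any drift correction.

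Retain the pooled score for comparison. If the new-order curve is level, pooling is unlikely to explain the small effect, and that score is preferable.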